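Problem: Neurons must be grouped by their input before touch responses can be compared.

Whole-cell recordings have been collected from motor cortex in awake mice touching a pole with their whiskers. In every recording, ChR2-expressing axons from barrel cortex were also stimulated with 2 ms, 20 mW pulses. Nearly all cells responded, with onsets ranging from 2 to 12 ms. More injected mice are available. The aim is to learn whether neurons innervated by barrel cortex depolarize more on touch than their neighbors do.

The 20 mW pulses are the useful detail. In vivo, light this strong can release transmitter from terminals even with spikes blocked, so tetrodotoxin (TTX) alone can calibrate the latencies already recorded. The 4-aminopyridine of slice protocols would add a needless convulsant. Simply counting every responder as innervated would mix locally relayed responses into the connected group and blur the touch comparison.

Calibrate on about 15 additional cells, matching expression, depth, power and spot size. Measure EPSP onset, apply 1 mM TTX topically, wait until injected current cannot elicit spikes, and stimulate again. Keep the dose millimolar, since less might spare deep relay neurons. Surviving EPSPs mark connected cells.

Find the pre-drug latency that best divides surviving from lost responses, expecting about 5 ms. Sort the behavioral recordings by this value, and then compare touch responses. Label the late group "no detectable direct input," because weak connections may be missed. If calibration latencies overlap substantially, the old recordings cannot be sorted reliably, and new ones should end with TTX.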